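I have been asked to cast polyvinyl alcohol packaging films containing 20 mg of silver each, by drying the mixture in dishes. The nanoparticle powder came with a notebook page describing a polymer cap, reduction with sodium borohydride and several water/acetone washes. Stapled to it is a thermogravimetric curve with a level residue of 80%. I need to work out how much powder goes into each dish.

My first thought is 20/0.80 = 25 mg, but that assumes the residue is all silver. Where did the boron go? It became sodium borate, which could have dissolved in the water and dropped out with the acetone at each wash. It would survive the furnace too. So 80% is a ceiling, and 25 mg could leave every film short, perhaps by a sixth. There is too little evidence to borrow a correction, so I need numbers for this jar.

First, I will run diffraction with copper radiation over roughly 5 to 90° 2θ. Silver shows nothing until about 38°, so I will search the lower angles for borate.

Second, I will use Rietveld refinement on all the crystalline phases. If they are silver and the hydrated borate tincalconite, with weight fractions S and T, my estimate is w = 0.80 × S / (S + 0.69T). The 0.69 is the share of tincalconite left once its water has gone. I will treat this as provisional, because the fit cannot count amorphous borate and absorption may make silver look scarcer than it is.

Third comes the measurement I will actually dose from. I will digest weighed powder in nitric acid and determine silver by atomic absorption. Each dish then gets 20 mg divided by that fraction. Should it be 0.68, for instance, I would weigh out 29.4 mg.

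Fourth, I will set the assay beside the 80%. A match supports a clean residue, and a gap means requesting boron and sodium analysis. I can look for water loss under 200 °C as well, though finding none would settle nothing.

Finally, these films only dry down, with no water bath to leach salt out, so I expect any borate to stay in them. If it is there, I will dialyse the particles against water, assay again and recalculate before casting.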